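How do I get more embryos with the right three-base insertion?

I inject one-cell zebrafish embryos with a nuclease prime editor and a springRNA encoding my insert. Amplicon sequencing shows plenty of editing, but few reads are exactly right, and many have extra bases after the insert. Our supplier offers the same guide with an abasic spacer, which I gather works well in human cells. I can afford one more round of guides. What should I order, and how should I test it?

Order a pegRNA with a short homology arm. You can expect several times more exact insertions from it.

Your editor cuts both strands, and a springRNA leaves the second junction to end joining, which is often sloppy. An arm probably sets that junction by annealing. Your extra bases may well be copied scaffold, which an abasic spacer suppresses. In embryos, however, those faulty alleles do not detectably become exact ones as they do in human cells, so budget for unchanged yield if you buy the spacer.

1. After the scaffold, put an arm of about 13 nt, the reverse complement of the PAM-containing strand immediately downstream of the cut.
2. Follow it with the reverse complement of your insert.
3. Finish with a primer-binding site of 10–13 nt, the reverse complement of that same strand immediately upstream of the cut. Start short, since longer extensions can lower yield.
4. Buy the guide as end-protected synthetic RNA.
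5. Inject it with editor mRNA, which gives about the same yield as ribonucleoprotein for three bases, with fewer indels. For longer inserts, try ribonucleoprotein first.
6. Incubate at 32°C, then sequence amplicons from about ten individual embryos per design.
7. Sort the reads into exact, imprecise-insertion, indel-only and unedited classes.
8. Calculate yield as exact reads divided by all reads, and precision as exact reads divided by edited reads.
9. Choose the guide and the number of fish to raise by yield. Precision can climb simply because there are fewer faulty edits in its denominator.
10. Measure germline transmission separately, and sequence the offspring.

The evidence comes from few loci and leaves room for a modest spacer benefit. Injecting your current guide alongside the new one will show what you have gained at your own site.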